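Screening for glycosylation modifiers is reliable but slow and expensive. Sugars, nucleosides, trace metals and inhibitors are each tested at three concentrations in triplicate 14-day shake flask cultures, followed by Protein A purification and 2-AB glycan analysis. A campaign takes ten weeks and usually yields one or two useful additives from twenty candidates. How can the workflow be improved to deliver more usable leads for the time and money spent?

The biggest gain will come from replacing the full campaign with a short, small-scale screen and reserving 14-day cultures for the winners. Five to six weeks is a realistic target.

- Choose candidates for the glycan you need to change, such as galactose, manganese and uridine for galactosylation, or 2-fluorofucose for lower fucosylation. Set upper doses with a three-day toxicity plate.
- Split one day 4 or 5 production culture into 24-deep-well plates at 2 to 3 mL and treat for four days. Exchange the medium first so existing antibody doesn't dilute the effect, and use low-evaporation lids.
- Dose sugars as a share of each sugar feed, since boluses on top of full glucose can look inactive. Try replacing up to 80% of fed glucose with galactose or a third with fucose, watching residual glucose. The benefit varies between labs, so check it by retesting a failed sugar both ways.
- Replace triplicate titrations with a designed experiment. A definitive screening design covers twenty factors at three levels in about 48 wells instead of 180 flasks. Test potent inhibitors separately because they mask other effects, and treat known synergistic mixtures as one factor.
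- Purify with Protein A plates or magnetic beads, then use subunit LC-MS or rapid-label capillary electrophoresis. Without either, run 2-AB in plates with a short HILIC gradient.

Rank hits on glycan shift and retained titer against about six untreated wells and a known positive control. Then test the best four or five in combination in fed-batch spin tubes, confirming with 2-AB.

Check the format with previous hits and failures first. If it misses known hits, keep the plates but run full-length cultures.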